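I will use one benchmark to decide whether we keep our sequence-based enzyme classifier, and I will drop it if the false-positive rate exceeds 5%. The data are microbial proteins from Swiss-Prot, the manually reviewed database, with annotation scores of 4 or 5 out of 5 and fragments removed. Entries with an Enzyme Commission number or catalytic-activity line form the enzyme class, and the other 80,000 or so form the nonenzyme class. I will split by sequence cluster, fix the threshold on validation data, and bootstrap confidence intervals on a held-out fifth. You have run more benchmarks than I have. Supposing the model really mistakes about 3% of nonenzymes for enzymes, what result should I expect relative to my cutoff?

With perfect labels, you would measure about 3% and pass comfortably. Your held-out fifth contains roughly 16,000 nonenzymes, giving 480 false positives and a 95% interval of about 0.3 percentage points either way. Even if relatedness within clusters tripled that width, you would stay below 5%. Leakage and threshold overfitting are also unlikely to matter, given your cluster split and separate validation data.

Your two classes rest on unequal evidence, though. An enzyme needs a positive annotation, whereas a nonenzyme only needs to lack one. Manual review and high annotation scores help, but the score reflects how much is recorded about a protein and does not establish that it lacks catalytic activity. Nucleases, peptidases, GTPases and transposases can have their activity described only in free text, keywords or Gene Ontology terms, and other activities remain undiscovered. Whenever your model correctly recognizes one of these, your benchmark counts an error.

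Suppose the model detects 90% of such hidden enzymes. If they make up 1% of your negative class, you would measure 3% of 99% plus 90% of 1%, or about 3.9%. At 3% contamination you would measure 5.6%, and at 5% about 7.4%. The cutoff is crossed at just 2.3%, or roughly 1,800 of your 80,000 entries, which is plausible under your rule. Bootstrapping reuses the same labels, so it would simply put a tight interval around the inflated figure.

You should therefore expect a result above 3%, with a real risk of exceeding 5% and discarding an acceptable model. I am confident of the direction, but cannot say whether it will cross the line without knowing the contamination. Before applying the cutoff, have a random sample of about 200 apparent false positives reviewed for independent evidence of catalysis, mixed with some predicted negatives so the reviewer is blind to the calls. Then remove the estimated hidden enzymes from both the false-positive count and the nonenzyme total, and decide on that corrected rate.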